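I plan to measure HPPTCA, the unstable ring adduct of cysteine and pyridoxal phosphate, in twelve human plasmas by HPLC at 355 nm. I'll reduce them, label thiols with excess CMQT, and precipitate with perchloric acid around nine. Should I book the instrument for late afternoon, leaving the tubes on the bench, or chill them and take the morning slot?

Your choice matters because the tubes will still contain unused reagent after the step that seems to finish the preparation. Wherever reactive ingredients stay together, starting material can keep turning into something else, so the reading depends on the delay. Even frozen, the enzyme substrate C99 gives increasingly erratic assay signals with storage, probably because of clumping.

That tells you to ask what changes, but the direction has to be known. Here, leftover CMQT slowly labels HPPTCA after acidification, probably as acid opens the ring holding its sulfur. Since you detect the product, the morning slot would miss much of your analyte, although cysteine would look normal.

Book the afternoon. The HPPTCA peak grows for about five hours at room temperature, then stays stable for at least 48. Add 10 µL of 3 M acid per 50 µL of plasma, leave samples and calibrators five hours without chilling or neutralising, and then centrifuge. Confirm the plateau once by injecting a spare preparation hourly and again next day.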